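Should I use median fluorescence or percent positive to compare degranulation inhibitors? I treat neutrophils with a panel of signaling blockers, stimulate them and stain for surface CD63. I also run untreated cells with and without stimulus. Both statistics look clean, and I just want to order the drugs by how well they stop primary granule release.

Report both, but order the drugs by myeloperoxidase (MPO) in the supernatant, measured by ELISA. CD63 rides on other vesicles too, and can stay near half its stimulated level with MPO release fully shut off. The gap varies by pathway, so rankings can flip. Evidence on its size is sparse, so compare the readouts yourself.

Add an unstimulated well for every drug, since kinase interference can depress resting CD63. Subtract each condition's own baseline to get its rise, then use percent inhibition = 100 × (1 − drug rise / vehicle rise). Exclude toxic drugs and average at least three experiments.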